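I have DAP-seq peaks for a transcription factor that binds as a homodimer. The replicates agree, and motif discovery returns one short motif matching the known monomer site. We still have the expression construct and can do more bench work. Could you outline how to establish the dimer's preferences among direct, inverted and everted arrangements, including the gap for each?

Put most of your effort into the tight arrangements. At gaps of about 0–1 bp, one half-site may prefer entirely different bases from the monomer. Searching for two consensus copies can then miss even the commonest dimeric site, and allowing one mismatch is unlikely to recover it.

1. Count consensus pairs by orientation and gap against a background that preserves monomer abundance. Mark negatives at short or overlapping spacings as unresolved.

2. Learn matrices spanning the whole dimer site, without requiring either half to resemble the monomer. This step matters most. Run high-throughput SELEX with long random inserts and full-length protein, since truncation can change spacing preferences. Build each matrix from an enriched seed and its single-mismatch neighbors, allowing several per arrangement.

3. If SELEX is unavailable, expect ordinary discovery to miss dimers, because thousands of peaks undersample long motifs. An untested fallback is to align and orient single monomer matches, find words enriched at fixed flanking offsets, and build matrices from those subsets. Reserve some peaks for validation.

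4. Scan with each matrix, starting at p = 0.00001. Enrichment equals hits in peaks divided by hits in shuffled peaks. Then change the informative bases in any altered half and rescan. Unless hits fall sharply, the normal half may explain the enrichment.

5. Score bound and unbound genomic windows by their best match. Compare the area under the precision–recall curve for monomers alone and with each dimer added. A gain supports an altered motif, but little gain does not disqualify a conventional one. Inspect peaks with high dimer and low monomer scores.

6. Report enriched conventional arrangements alongside validated altered ones and their matrices. For any borrowed matrix, check whether simulated sequences selected with a looser, overlapping motif reproduce its enrichment. Confirm dimer binding by gel shift against a single-site probe.

The evidence comes from plant MYBs, and thorough validation is scarce, so check each protein separately. If your learned halves match the monomer, consensus counting should suffice.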